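An immunologist would naturally assume that B cells with mutated antibody genes carry GL7, the marker of the sites where mutation occurs. But one mutated population has little of it, probably having lost it while maturing. Sorting on GL7 misses those cells, and only sequencing the rejects reveals them.

An electrophysiologist might likewise expect every true proton current to be sizeable and to reverse at the predicted voltage. In small tumour-derived immune cells, leak distorts the tiny signal, and those requirements would probably disqualify many sound recordings.

Both criteria describe the familiar specimen and penalise a particular minority.

Worked case.

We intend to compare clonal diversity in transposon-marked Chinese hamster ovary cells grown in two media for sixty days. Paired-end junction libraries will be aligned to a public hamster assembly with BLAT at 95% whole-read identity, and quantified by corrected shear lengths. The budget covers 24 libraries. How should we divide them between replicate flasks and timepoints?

Every replicate will pass through one fixed criterion, and repetition cannot expose a loss that recurs each time. Identity to the assembly corresponds to the marker or the reversal voltage, and the excluded minority would be all the reads of one clone. With integrating vectors in a cell line, such dropouts occur, probably from local reference differences. For this system they are a suspicion, but flasks dominated by an invisible clone would agree nicely and look diverse.

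Spend six libraries on controls first, because a 95% cutoff may erase the largest site and shear lengths may understate it despite correction. Sequence four clones of measured copy number, plus one single-copy clone at 50% and 75% in polyclonal DNA. Compare BLAT with BWA-MEM filtered on mapping quality and an intact junction, and compare lengths with raw reads and linker-borne molecular identifiers. Fix the settings that recover every site and the known proportions, then use the remaining eighteen libraries for three flasks per medium at three timepoints.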